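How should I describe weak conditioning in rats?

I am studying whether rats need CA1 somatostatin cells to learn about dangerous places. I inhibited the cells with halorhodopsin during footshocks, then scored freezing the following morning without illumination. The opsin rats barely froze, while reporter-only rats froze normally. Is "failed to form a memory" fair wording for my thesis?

That wording goes beyond your test. In mice, inhibiting these cells during shocks can leave a memory that surfaces when they are inhibited again, probably because disinhibited principal cells were recruited to store it. Results differ among labs and may not transfer to rats, so find out directly.

Place each rat in the training chamber and in a clearly different one, balancing which comes first. Somatostatin inhibition can bring out freezing in a new chamber, but other manipulations may need the familiar cues too. Give no shocks, and record two minutes without light, three with the training illumination, and two without. In future cohorts, do this at about 24 hours, ahead of your ordinary recall test.

Subtract each rat's opening percent freezing from its illuminated percent freezing, and compare with the reporter group. Also test opsin rats shocked without light, which should show no increase.

If freezing rises and falls with the light only after pairing, write that fear memory formed but natural cues retrieved it poorly. If every test stays low despite verified inhibition, write "consistent with impaired formation or consolidation."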